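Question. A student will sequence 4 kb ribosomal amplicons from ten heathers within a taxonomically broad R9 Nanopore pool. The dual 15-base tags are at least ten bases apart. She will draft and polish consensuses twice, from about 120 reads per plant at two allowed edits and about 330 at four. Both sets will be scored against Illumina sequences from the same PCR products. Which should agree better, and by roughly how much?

Model answer. Real variation between the test plants and their references need not concern us, since both sequences come from the same products.

The important feature is that the larger dataset is obtained by changing what qualifies for inclusion. Its composition therefore changes along with its size. Repetition reduces random error with diminishing returns, while wrongly included observations introduce a bias that repetition does not shrink.

At 120 reads, each heather already has much of the benefit of depth. The additional reads have poorer tag matches, and some will come from other taxa, because heavy damage or a chance match in flanking sequence can defeat the tag spacing. The size of the penalty cannot be deduced from this argument, but for this system expect mean error near 0.2% at two edits and 2% at four. Mixing is the probable cause, and not every plant need suffer. Anyone choosing by coverage alone would keep the inferior set.

Widely separated dual tags followed by consensus calling are thus no licence for loose demultiplexing. The student should keep the two-edit set, with both indexes required, and obtain any further depth by sequencing. She should regard 30 filtered reads as the floor and continue to plan for 100 or more. To learn whether 120 is enough, she should draw repeated random subsamples at several depths, score each consensus against its reference, and sequence more if the error curve has not flattened.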